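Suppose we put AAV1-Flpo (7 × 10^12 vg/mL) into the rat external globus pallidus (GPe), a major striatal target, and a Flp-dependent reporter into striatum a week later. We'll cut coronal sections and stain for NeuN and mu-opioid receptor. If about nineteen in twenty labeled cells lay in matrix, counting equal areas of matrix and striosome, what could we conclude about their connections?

Best answer: Your regions are wired both ways, and your label can travel both ways. Whenever two routes produce the same signal, people credit the larger, although size says nothing about how efficiently each carries it. Better evidence comes from a feature on which they disagree.

Here, the huge striatal projection invites you to call these GPe-projecting cells, filled retrogradely, and so overlook transsynaptic labeling. But GPe-projecting neurons are equally dense in both compartments, whereas GPe boutons are about five times denser in matrix. Your result would resemble the boutons.

At your titer, AAV1 can apparently label mainly GPe recipients. Nobody knows why, and other labs' results are mixed, so get both reference patterns yourself. Inject 5% FluoroGold at the same GPe site in comparison rats, at least four days before perfusion, and label GPe axons separately. Calculate matrix/(matrix + striosome) per animal, and check that a constitutive reporter in the same capsid labels striosomes. If it does, the boutons favor matrix, and FluoroGold gives about half, describe your cells as putative GPe recipients, labeled predominantly by anterograde transsynaptic spread.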